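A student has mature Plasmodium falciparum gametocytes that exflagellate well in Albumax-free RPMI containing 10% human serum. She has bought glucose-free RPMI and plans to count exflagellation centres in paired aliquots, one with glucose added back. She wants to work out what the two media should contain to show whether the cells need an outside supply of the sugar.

Counts reflect total glucose, whatever its source. After thorough washing, background ≈ f × 5 mM, where f is the serum fraction.

The response is half-maximal around 100 µM and saturates around 300 µM. Thus f = 0.1 gives 500 µM and conceals the requirement. Setting f = 0 apparently removes another helpful component, leaving exflagellation unreliable despite ample glucose.

Therefore f must be small but positive. Use 0.1% serum for washing and activation, giving 5 µM. Because supporting evidence is limited, verify in three cultures that exflagellation is maximal with glucose and absent without.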